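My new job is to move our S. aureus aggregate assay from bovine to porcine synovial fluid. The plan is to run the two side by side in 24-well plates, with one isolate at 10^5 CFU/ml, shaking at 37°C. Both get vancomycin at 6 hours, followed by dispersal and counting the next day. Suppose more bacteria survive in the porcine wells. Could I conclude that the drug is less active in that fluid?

Each fluid has two opportunities to affect the outcome: while the target is forming, and while it is being attacked. If conditions alter the speed at which something forms, samples of equal age can be at unequal stages, and an apparent effect on treatment may have arisen before treatment began.

In bovine fluid I'd expect 5–30 µm aggregates at roughly 6 hours and visible clumps at roughly 9. I don't know the porcine schedule. If it is faster, I could be comparing clumps with microscopic aggregates, and might accuse the fluid of interfering with vancomycin when size was responsible. That is only a suspicion, since I know neither that the sizes will differ nor how killing would change.

To find out, I need to dose at matched sizes. Even the bovine timing needs checking, given the mixed results from other labs. I'll inspect and image both fluids in our plates at 1, 2, 4, 6 and 9 hours, continuing if necessary. Each will get drug when most cells are in 5–30 µm aggregates with no visible clumps, and I'll check by dispersed counts that the loads are comparable. Because joints can harbour either form, I'll repeat this with visible clumps. Only a gap at both sizes would support a general statement about the fluid.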